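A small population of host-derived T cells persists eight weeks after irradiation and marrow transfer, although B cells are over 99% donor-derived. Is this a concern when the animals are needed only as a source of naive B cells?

No, this is expected, and the mice are fine as a source of naive B cells. Some T cells, particularly memory and regulatory cells, survive irradiation much better than B cells do. Eight weeks is enough for the follicular B cell compartment to reconstitute, and over 99% donor is a good result.

For the harvest, I'd do the following:

1. Isolate untouched B cells from spleen by CD43 depletion or an equivalent negative selection kit. This removes T cells of either origin, along with plasma cells and most B-1 cells. Expect roughly 15 to 30 million B cells per spleen.
2. Stain an aliquot for CD19, IgD, CD3 and your congenic markers, aiming for at least 95% B cells and under 1% T cells.
3. If you need strictly follicular cells, sort the CD93 negative, CD23 high, CD21 intermediate population, since CD43 depletion retains transitional and marginal zone cells.

T cell carryover mainly matters if you transfer into lymphopenic recipients, such as Rag knockouts, where a few contaminants can expand. In that case, add a CD90 depletion or sort the cells. Otherwise, the standard isolation is all you need.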